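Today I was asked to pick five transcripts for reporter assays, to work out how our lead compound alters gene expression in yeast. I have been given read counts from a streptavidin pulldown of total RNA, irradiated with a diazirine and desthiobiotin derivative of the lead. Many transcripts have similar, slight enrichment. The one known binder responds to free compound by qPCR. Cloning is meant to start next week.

I can't choose reporters from this ranking yet. The desthiobiotin arm was present under the lamp, so it may have fastened the probe to unrelated RNAs and drowned out real partners. One competable transcript doesn't exclude that. I'll request an alkyne version, irradiate first and click the tag on second, even though that costs around half my sample. Candidates must beat an identically treated diazirine-alkyne with no ligand. This effect has only limited support, from bacterial RNA, so I'll check our known binder against unrelated transcripts before resequencing.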